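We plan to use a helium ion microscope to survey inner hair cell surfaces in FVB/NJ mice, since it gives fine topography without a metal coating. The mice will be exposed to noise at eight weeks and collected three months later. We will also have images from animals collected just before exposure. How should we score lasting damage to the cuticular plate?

However sharp your pictures, they will show only the outside, and objects with different origins can have the same relief. Purified septin proteins, for example, bear regular bumps that resemble protein domains but are probably lipid from the bacteria that made them.

Your bumps could come from noise or from the intervening months. In wild-type FVB/NJ mice, the plate can become enlarged and slightly knobbed by about four months, although hearing is still good. Scanning electron microscopy can confuse this with pathological swelling, and I suspect your instrument will too, exaggerating the injury. Nobody knows the cause, and the evidence comes from a single colony.

Keep unexposed littermates to the final date and image the same cochlear position at the same tilt. Comparing them with your eight-week images should reveal any age change. Base your scoring on these older controls, with separate entries for area and knobs. Then check doubtful bulges by transmission electron microscopy of radial sections, distinguishing solid, uniform plates from fragmented or displaced ones.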